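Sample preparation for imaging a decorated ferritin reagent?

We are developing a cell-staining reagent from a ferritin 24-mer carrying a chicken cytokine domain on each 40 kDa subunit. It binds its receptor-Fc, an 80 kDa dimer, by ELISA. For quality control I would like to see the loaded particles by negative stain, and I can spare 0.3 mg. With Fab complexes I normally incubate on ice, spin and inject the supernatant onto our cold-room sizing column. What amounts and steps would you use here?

Chill a small portion of the mixture and bring it back to room temperature before committing your stock. If it clouds and then clears, plan to keep the cold pellet and purify it warm.

Unlike a Fab, your receptor has two arms, so any precipitate will look like a hopelessly crosslinked network. Yet human BAFF 60-mer with the Fc fusion atacicept drops out on ice and returns to solution as coated particles when warmed. Your usual routine would throw such a complex away. The mechanism is unknown and I can't promise that ferritin behaves alike, hence the test.

If yours does reverse, proceed as follows.

1. Exchange both components into 20 mM HEPES pH 8.2, 130 mM NaCl.
2. Allow 2.5 receptor dimers per subunit. Multiply the ligand mass by 2.5 and by the dimer-to-subunit molecular weight ratio: 0.3 mg × 2.5 × 80/40 gives 1.5 mg receptor. Try a total volume of 100 µl.
3. Leave the tube on ice for an hour and spin briefly at 4°C.
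4. Save the pellet. Hold the liquid too until you have checked it for ligand, as precipitation may be partial.
5. Dissolve the pellet in the same buffer at room temperature. Any further spin must also be at room temperature.
6. Let the column, buffer and collector reach room temperature. Use a 24 ml Superdex 200 Increase at 0.6 ml/min and take the peak preceding free receptor.
7. Without chilling the fractions, dilute to about 20 µg/ml and stain with 2% uranyl formate.

Look for both components by SDS-PAGE, and image unloaded particles alongside, since a peak near the void could also contain clumps. Should your test portion stay cloudy when warm, move on to dilution, a larger receptor excess or a monovalent binder.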